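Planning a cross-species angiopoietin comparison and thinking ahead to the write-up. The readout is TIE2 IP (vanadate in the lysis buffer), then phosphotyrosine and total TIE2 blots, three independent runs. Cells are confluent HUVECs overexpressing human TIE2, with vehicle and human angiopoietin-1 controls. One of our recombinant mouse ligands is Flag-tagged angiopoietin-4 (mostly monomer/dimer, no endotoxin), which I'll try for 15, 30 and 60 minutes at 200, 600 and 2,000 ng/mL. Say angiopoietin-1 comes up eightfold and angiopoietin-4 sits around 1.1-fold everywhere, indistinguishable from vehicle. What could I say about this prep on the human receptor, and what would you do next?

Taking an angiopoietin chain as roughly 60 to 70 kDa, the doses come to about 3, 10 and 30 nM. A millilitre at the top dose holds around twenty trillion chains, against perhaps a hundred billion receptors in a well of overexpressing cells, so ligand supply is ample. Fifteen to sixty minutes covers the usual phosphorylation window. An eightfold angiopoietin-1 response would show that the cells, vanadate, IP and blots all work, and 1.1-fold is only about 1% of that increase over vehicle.

That rules out a response anything like angiopoietin-1's, but does it rule out activation? The blot reports a whole-cell average. A patch of receptors contributing a thirtieth of the baseline could rise fourfold and lift the total by only a tenth. More doses need not help if only that patch responds. The arithmetic shows that such a response could hide, without telling me whether one exists.

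Here I have to rely on an empirical point with limited support: mouse angiopoietin-4 can look inactive by blot yet activate human TIE2 at the junctions between confluent cells. I would therefore write only that bulk phosphorylation did not detectably rise, and make no claim of inactivity or species restriction.

My next experiment would be to stain confluent cells for phospho-TIE2 and total TIE2 after an hour with this same prep at the three doses, alongside vehicle and angiopoietin-1. I would outline junctions blind and measure the phospho-to-total ratio within them in three independent runs. If it consistently exceeds vehicle, I would describe the prep as a weak agonist acting at junctions.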